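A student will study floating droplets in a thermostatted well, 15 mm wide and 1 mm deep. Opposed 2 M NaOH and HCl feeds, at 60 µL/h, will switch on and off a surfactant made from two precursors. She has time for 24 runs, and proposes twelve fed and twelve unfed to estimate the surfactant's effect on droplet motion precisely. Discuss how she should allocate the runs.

Model answer. Drift in room temperature is a natural concern, but the thermostat deals with it.

The important feature is that her groups differ by a complete treatment, whereas her question concerns one consequence of it. Anything caused by simply introducing material enters the estimate, and replication only makes that bias more precise. Lipid-protein disks used to deliver a growth signal illustrate this: they can expand mouse blood progenitor cultures even when empty, for reasons unknown, so a buffer control overstates the signal's effect.

Her vehicles are the acid and base. She would obtain a convincing difference and wrongly assign all of it to the surfactant.

At molar strength and millimetre depth, opposed feeds can sustain paired vortices with no surfactant formed. Pumping accounts for only about 1 µm/s here, but buoyancy could reach several hundred times that, making it a plausible though unproven driver. Outward flow from the base is not diagnostic of Marangoni stress.

A better allocation is eight complete runs, eight lacking the first precursor and eight lacking the second, interleaved and all fed identically. Each should yield a two-minute velocity map and a separate clustering score. Vortices common to all groups do not require surfactant, whereas clustering confined to complete runs does. She should also compare speeds, since the surfactant may still modify the circulation.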